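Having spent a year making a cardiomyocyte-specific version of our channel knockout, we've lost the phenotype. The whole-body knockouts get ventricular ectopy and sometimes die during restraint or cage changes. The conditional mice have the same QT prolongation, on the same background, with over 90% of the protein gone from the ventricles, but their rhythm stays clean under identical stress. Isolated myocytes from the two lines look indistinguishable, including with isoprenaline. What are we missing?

You have probably kept the vulnerable myocardium and lost the trigger. With matching QT and myocyte behaviour, my bet is that channel loss makes sympathetic neurons hyperactive during stress. Central autonomic circuits (including seizures) and adrenal chromaffin cells come next.

Under telemetry, test whether ganglionic blockade with hexamethonium prevents stress ectopy in the global knockouts, and whether catecholamine challenge provokes it in the conditionals. Both results together would implicate autonomic drive. A negative challenge or failed beta-blockade would not exclude it, since nerves release noradrenaline locally, along with co-transmitters. Then compare stellate neuron firing, and co-culture knockout or wild-type neurons with each myocyte genotype. To activate the neurons, try 30 µM nicotine under 100 nM atropine and score the first 30 seconds against myocyte-only controls. If the neurons look normal, check plasma catecholamines and video EEG.

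Your year has produced a useful result. The decisive cross adds a sympathetic Cre driver to your cardiac line, with neuron-only deletion alongside, since both defects may be needed.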